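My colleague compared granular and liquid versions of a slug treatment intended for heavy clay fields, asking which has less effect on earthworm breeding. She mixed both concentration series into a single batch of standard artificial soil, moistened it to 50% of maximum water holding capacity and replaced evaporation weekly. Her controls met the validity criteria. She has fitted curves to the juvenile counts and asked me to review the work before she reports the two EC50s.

Her approach holds. Setting moisture as a percentage of capacity misleads when natural soils enter the test, especially fine ones, which can bind water too tightly for worms at the usual 40–60%. They should then be matched by suction. In her work, clay is only the product's destination. All the vessels held the same artificial soil, within the range that suits it, so both treatments had equally available water. She should report the EC50s with confidence intervals as artificial soil results, without further moisture measurements.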